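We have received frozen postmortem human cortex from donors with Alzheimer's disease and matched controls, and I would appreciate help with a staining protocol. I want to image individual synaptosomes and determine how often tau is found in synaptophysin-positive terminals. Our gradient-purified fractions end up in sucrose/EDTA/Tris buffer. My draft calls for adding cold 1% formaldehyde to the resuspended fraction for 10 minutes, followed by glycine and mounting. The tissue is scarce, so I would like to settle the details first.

Even that mild formaldehyde treatment clumps suspended synaptosomes, and human preparations are susceptible. A tau-negative terminal stuck to a tau-positive particle could be scored as positive. Discarding big clusters would miss such pairs and might bias your sample. Fix with EGS, ethylene glycol bis(succinimidyl succinate), which forms stable bonds and can be quenched for good.

Have polylysine-coated coverslips ready before thawing anything. Use your existing final recovery step to move the fraction into ice-cold PBS, because Tris would consume the EGS. Avoid extra pelleting and holding time, since both promote aggregation without any fixative, and your sucrose buffer only partly prevents it. Pass the suspension through a 27-gauge needle once.

Dissolve EGS freshly in dry DMSO at 45.6 mg/mL, which is 100 mM. Dilute it 1:50 to 1:40 into the sample to reach 2–2.5 mM. After 10 minutes, add glycine, pH 7.0, to 50 mM and hold at 4°C for 30 minutes.

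Let the suspension sit on the coverslips for an hour. Synaptosomes are negatively charged and grip the positive surface by themselves, so no centrifuge or surface crosslinker is needed. Give two PBS rinses and 10 minutes in 0.05% Triton X-100, then block and stain. Tau and synaptophysin remain detectable after EGS, although your own antibodies need testing.

Pilot this on your most plentiful sample. The dispersion evidence is qualitative and comes from crude mouse material, so confirm that fixed and unfixed aliquots show similar brightfield sizes at equal density. Try several dilutions and pick one where accidental neighbors are rare.

Those checks cannot rule out aggregates already in the fraction. Before comparing tau between groups, stain material from each for VGLUT1 and VGAT, which mark largely separate terminals. Particles carrying both suggest aggregation, and a group difference in aggregation could masquerade as a disease effect.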